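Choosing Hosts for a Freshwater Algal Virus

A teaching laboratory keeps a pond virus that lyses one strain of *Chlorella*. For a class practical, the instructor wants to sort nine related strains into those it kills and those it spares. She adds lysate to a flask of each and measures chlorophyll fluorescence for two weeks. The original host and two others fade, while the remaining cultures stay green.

A green flask shows only that no lysis was detected in liquid. The same virus may clear the same strain in soft agarose, and occasionally lysis appears in liquid alone. Every strain therefore needs both assays, with shared lysate, starter cultures, light and temperature.

Embed exponentially growing cells in medium containing 0.15% agarose, and apply duplicate 3 µl spots of lysate. After seven days, grade clearing as strong, small or turbid, or absent. In parallel, mix about 10^6 cells and 10^7 virus particles per ml, and follow fluorescence relative to uninfected controls for about fifteen days. Estimate virus production as ln(final/initial particle concentration), confirming increases by titration on the isolation host against a cell-free control.

Repeat conflicting pairs with diluted lysate, because discrete plaques at high dilution indicate propagation, whereas a concentrated spot might clear without it. Report plate lysis, liquid lysis and production separately.

In less susceptible strains of the marine alga *Ostreococcus*, liquid can miss roughly half of plate positives. Only paired testing will show whether *Chlorella* behaves similarly.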